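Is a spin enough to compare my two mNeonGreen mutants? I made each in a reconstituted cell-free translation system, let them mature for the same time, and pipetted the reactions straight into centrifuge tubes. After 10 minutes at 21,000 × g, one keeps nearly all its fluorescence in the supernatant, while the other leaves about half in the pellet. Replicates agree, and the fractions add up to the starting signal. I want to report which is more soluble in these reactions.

**Best answer:** Spinning and calling the supernatant soluble is the standard approach, and it can fail when cells have been sonicated first. Fluorescent aggregates may be broken up enough to stay suspended, which makes a poor protein look good. For E. coli pellets, the remedy is to measure extraction in a mild detergent such as B-PER with no sonication. Experience with this is mixed between labs, so anyone working from cells should check by lysing a divided culture both ways.

Your reactions went directly from translation to the centrifuge. Nothing was sonicated, and there were no cells to open, so that problem does not arise and a detergent step is unnecessary.

Use the spin as planned. Read supernatant (S) and resuspended pellet (P) at equal volumes within the linear range, subtract a no-template blank, and report S/(S + P) with the replicate spread. Your first mutant is the more soluble under these conditions. As always, a gel will reveal any nonfluorescent protein in the pellet, and claiming that either mutant is monomeric would need a sizing measurement.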